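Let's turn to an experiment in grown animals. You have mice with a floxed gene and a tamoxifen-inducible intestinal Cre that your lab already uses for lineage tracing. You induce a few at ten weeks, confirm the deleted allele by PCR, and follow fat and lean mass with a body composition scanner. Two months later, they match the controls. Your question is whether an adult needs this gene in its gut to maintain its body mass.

Remember that the scanner measures a mouse fed by its entire intestine. Every crypt your Cre missed goes on supplying normal cells, and those may cover for the mutants. A PCR band won't reveal them.

Lsd1 shows what is at stake. Use the constitutive Robine Villin-Cre, which can miss a quarter or so of the lining, and you should expect healthy mice. Delete fully with JAX 021504, and you should expect poor growth and diarrhea.

So choose your driver for completeness before you breed a cohort. For adults, try Villin-CreERT2, giving everyone, including controls, 2 mg of tamoxifen by gavage daily for five days. In several knockouts, stain rolls of duodenum, jejunum, ileum and colon for the protein, with stroma as your positive control. Divide positive crypts by total crypts scored, per segment and animal. You want nearly zero, both now and at the endpoint. If patches keep appearing, replace the driver.

Masking is an inference, and labs don't all agree, so check whether body composition tracks escape in your mice.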